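On a gel, a band made by one viral RNA polymerase can vanish when another nucleotide is supplied, just when it ought to lengthen. This happens with a primer that overlaps the template by one base too many. The added nucleotide probably takes the active site from the poorly seated primer.

Chemists coupling a thiourea to a secondary amine meet something similar. The helper base tetramethylpiperidine is itself a secondary amine, so it captures the reactive intermediate and lowers the yield. In both cases, an apparently helpful ingredient claims something that the intended partner requires.

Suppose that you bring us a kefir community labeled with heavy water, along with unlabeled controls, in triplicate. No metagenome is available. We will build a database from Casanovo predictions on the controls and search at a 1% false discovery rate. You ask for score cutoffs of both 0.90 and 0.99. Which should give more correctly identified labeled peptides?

The looser setting admits more claimants for each spectrum's single assignment. Think of that assignment as the active site or intermediate, and the true peptide as the primer or intended amine. The intruders are same-mass sequences with a few wrong residues. Because they were predicted from your own data, they can win and pass the decoy test, making active organisms look less well represented.

Expect 0.99 to be the better bet, although the margin depends on your sample. It sacrifices some true entries but can release more from competition, which no cleanup of the looser results will do. We recommend filtering above 0.99 first, then running a separate, complete search for each alternative cutoff. Inspect the spectra that change assignment, and choose by the number of labeled peptides found in at least two samples that match plausible organisms.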